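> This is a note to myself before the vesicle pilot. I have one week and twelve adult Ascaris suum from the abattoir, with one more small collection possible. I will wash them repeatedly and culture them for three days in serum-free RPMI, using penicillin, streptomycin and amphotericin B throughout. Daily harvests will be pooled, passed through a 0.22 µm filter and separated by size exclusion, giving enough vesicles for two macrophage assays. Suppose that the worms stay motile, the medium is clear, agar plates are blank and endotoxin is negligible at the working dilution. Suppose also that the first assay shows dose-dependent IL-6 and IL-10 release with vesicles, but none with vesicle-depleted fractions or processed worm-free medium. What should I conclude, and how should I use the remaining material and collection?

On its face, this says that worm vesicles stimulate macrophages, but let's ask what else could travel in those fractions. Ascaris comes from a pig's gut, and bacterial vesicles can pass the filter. Could a whole bacterium pass it as well? Mycoplasmas can, because they are very small and have no rigid wall. That same feature makes penicillin useless against them, and neither streptomycin nor an antifungal is dependable cover. They seldom turn medium cloudy, need special agar and contain no endotoxin, so my reassuring results are just what a contaminated culture would give. The worms could well stay motile throughout.

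On the column, such cells would run with the vesicles, leaving the depleted fractions inactive. If they arrived with the worms, the worm-free medium would be inactive too. Their membrane lipoproteins activate TLR2, which could account for dose-dependent IL-6 and IL-10. This does not show that I have mycoplasma, but it means that I can record only particle-associated activity of unsettled origin.

A little of the remaining material should go to a mycoplasma-specific PCR, and the rest into the freezer. With only one collection left, I will protect it whatever that test says, supplementing the present drugs with ciprofloxacin at 10 µg/mL in every wash and 5 µg/mL in each day's medium. I will test the harvests separately and purify only the negative ones. The final assay will set those vesicles against the original preparation at matched doses, and I will pursue worm cargo only if mycoplasma-negative material still induces the cytokines.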